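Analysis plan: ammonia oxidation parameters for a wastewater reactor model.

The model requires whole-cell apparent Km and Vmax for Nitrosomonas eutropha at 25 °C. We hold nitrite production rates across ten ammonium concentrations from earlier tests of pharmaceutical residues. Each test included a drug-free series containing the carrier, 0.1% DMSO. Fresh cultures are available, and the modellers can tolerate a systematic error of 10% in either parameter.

Model inputs will come from new solvent-free curves. The drug-free series may already be inhibited, because 0.1% DMSO can depress both parameters in ammonia-oxidizing bacteria by about a tenth to a third without slowing growth. Nitrosospira multiformis seems more susceptible than Nitrosomonas europaea, but the evidence is narrow and inconsistent, so we will test N. eutropha directly.

Four independent cultures will be washed and divided between 0% and 0.1% DMSO. Paired substrate series will extend to saturation at fixed pH and 25 °C, and each will receive its own Michaelis–Menten fit.

We will calculate within-culture ratios, with DMSO over without, for Km and Vmax separately, since a shared decline cancels in Vmax/Km. The 95% limits will be exp(mean ± 3.18 × SD/√4), using the natural logs of the ratios. Archived controls will be admitted only if both intervals lie entirely between 0.90 and 1.10, regardless of statistical significance.

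We will supply solvent-free means with confidence intervals across cultures, expressing Km as total ammonium. Because those intervals describe only precision, any solvent bias will be listed separately.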